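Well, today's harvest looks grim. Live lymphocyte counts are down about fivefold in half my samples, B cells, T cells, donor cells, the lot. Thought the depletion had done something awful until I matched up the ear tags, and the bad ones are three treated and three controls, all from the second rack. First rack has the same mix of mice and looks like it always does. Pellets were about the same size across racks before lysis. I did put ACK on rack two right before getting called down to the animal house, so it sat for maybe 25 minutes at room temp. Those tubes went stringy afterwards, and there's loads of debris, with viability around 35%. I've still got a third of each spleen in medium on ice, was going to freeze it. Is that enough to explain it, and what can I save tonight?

Yes, 25 minutes in ACK is enough. Prolonged exposure kills lymphocytes, and the DNA they release makes strings that trap the survivors. The damage follows the rack across both treatment groups, so the depletion isn't the explanation. Your reserved spleen should rescue the experiment, and I'd process it tonight rather than freeze it.

1. Take the six affected reserves, plus one or two from rack one to check that the wait on ice hasn't changed anything. Weigh the pieces if you have whole spleen weights.
2. Mash through prewetted 70 µm strainers into cold medium with serum, and spin at 300 to 400 g for 5 minutes.
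3. Resuspend in 1 mL ACK for 1 to 2 minutes on a timer, then quench with at least 10 mL cold medium, measured out beforehand. Accept a slightly red pellet rather than lysing again.
4. Spin and resuspend. If anything is stringy, give it DNase I at about 100 µg/mL for 10 minutes at room temperature in EDTA-free medium, then refilter.
5. Count, stain with a viability dye and your panel, and collect plenty of events for the donor cells. If you can't run tonight, fix after staining in 1 to 2% paraformaldehyde for 15 to 20 minutes, wash, and keep cold and dark until morning.

Viability and cells per milligram returning to rack one levels will confirm the cause. Scale to whole spleen by weight if you can. Otherwise, report frequencies and flag the totals as approximate, since a third judged by eye is rough.

Keep the damaged tubes until the new preps check out, but don't pool them or use their counts. Even their percentages are suspect, because subsets die at different rates. If the reserves yield few cells, put them all into your main donor cell panel.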